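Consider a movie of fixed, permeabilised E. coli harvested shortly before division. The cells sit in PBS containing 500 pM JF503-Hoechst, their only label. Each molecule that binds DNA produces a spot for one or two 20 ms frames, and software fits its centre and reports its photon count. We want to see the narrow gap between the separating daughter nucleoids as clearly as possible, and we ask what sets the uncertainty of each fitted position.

Each photon samples a spot of width s, so N photons give precision σ ≈ s/√N. Doubling N therefore cuts σ by nearly a third. Binding provides the blinking, which makes PBS seem adequate, but N also depends on buffer. Fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0, improves this probe's precision by about that much. Thiol-induced blinking would shorten events, yet their durations stay similar. Hence use the complete recipe, confirming photons per frame and event durations against PBS on the same cells.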